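The resistant starch assay is meant to measure how much starch escapes digestion. Yet amylase lots with matching activity labels can give quite different answers for one wholemeal, possibly because something in flour hinders certain lots. Replicates agree and controls pass regardless.

I also read that alpha-1-antitrypsin products, at equal concentration, differ in whether they make blood cells release anti-inflammatory activity, probably because purification alters a thiol. In each case, the effect size belongs partly to the preparation.

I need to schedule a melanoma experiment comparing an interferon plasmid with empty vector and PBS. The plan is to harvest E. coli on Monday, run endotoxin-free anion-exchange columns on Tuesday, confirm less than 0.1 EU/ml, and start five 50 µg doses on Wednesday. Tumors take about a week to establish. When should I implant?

My calendar assumes that meeting a specification makes a reagent ready. But my endotoxin limit, like amylase units or protein concentration, leaves other properties loose. If those stimulate immunity, I'll overstate the benefit over PBS.

Such kit DNA can slow tumors with no insert at all. Triton X-114 largely removes that activity, so I should suspect a contaminant ahead of CpG, though the evidence is modest. Reserving one lot, as for amylase, would merely preserve the bias.

I'll make room for three extractions of both plasmids, each with 0.03 volumes of detergent. Equilibrating it takes three rounds of six hours at 4°C and overnight at 37°C, and the precipitated DNA needs one to two days to redissolve. I'll implant once the extracted stocks are in hand.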